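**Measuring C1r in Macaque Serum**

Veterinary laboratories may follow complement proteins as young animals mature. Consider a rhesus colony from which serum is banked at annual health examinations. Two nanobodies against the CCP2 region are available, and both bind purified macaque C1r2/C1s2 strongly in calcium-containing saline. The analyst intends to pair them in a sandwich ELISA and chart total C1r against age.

The sample diluent should release C1r from its partners. Circulating C1r is mostly assembled with C1q and C1s into C1, a calcium-dependent structure that probably shields CCP2 epitopes. Binders that perform well on the isolated tetramer may consequently miss the serum protein. Neither omitting calcium nor diluting a hundredfold reliably solves this, even where calculated equilibria favor dissociation.

Include 5 mM EDTA in calcium-free PBS containing 0.5% BSA and 0.05% Tween-20. Dilute serum 1:100 in this solution, then serially until readings fall within the calibration range. Prepare macaque C1r standards identically. Allow two hours at 37 °C for capture, followed by washing and detection.

This practice has a narrow experimental basis and needs verification for each species and binder pair. Assay serum and purified C1r in the presence and absence of chelator; improvement in serum alone indicates that epitopes have been exposed. Before reporting concentrations, establish agreement between dilutions and a negligible response to C1s. Antibodies against exposed sites may need no chelator, and assays of intact C1 or its activity must exclude it.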